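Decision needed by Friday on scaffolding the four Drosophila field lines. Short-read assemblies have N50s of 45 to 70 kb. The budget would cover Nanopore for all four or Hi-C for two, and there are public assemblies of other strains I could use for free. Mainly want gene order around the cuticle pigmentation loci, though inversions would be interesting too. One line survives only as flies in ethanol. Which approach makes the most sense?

I'd choose Nanopore for all four. Assembling 40 to 50 times coverage with Flye and polishing with your short reads should give megabase contigs, resolving local gene order and many inversion breakpoints.

- Extract the ethanol line now, ideally checking fragment size before Friday. Rehydrate a few flies, extract gently and use a ligation kit. Even 5 to 10 kb reads help.
- If that DNA is too degraded, scaffold the line against a public assembly with RagTag and check key joins by PCR. This borrows the reference's order, so it can hide rearrangements.
- Hi-C is better only if large inversions with repetitive breakpoints become the priority. For the live lines, polytene squashes of larvae from crosses to a standard strain reveal those cheaply.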